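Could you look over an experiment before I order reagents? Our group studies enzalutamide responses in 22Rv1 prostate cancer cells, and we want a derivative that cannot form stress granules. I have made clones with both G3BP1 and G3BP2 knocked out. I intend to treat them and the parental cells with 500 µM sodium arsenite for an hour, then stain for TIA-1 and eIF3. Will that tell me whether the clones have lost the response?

Yes, your design suits the question. A high arsenite dose misleads when the target merely assists assembly, as the androgen receptor does under enzalutamide. Depleting such a factor causes a brief delay that strong stress conceals, so it calls for antagonist plus about 20 µM arsenite and early fixation. You have removed G3BP1 and G3BP2, which together are essential nucleators of arsenite-induced granules. Strong arsenite stress does not bypass them, so the conventional dose is a suitably demanding test.

Confirm by immunoblot that both proteins are absent, since either can cover for the other. Plate parental cells and clones side by side, give them 500 µM arsenite for 60 minutes, and include untreated wells of each. Fix, stain and image them with identical settings. Count cells with cytoplasmic foci containing both of your markers, with the sample labels hidden.

Most parental cells should be positive, while true double knockouts should stay near background. If independent clones behave that way and restoring G3BP1 brings granules back, you can conclude that they have lost arsenite-induced assembly.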